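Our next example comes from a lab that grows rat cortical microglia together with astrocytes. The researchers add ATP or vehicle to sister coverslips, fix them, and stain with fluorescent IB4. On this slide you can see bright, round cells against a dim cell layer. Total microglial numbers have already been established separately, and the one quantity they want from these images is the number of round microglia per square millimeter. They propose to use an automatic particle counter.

Calibrate the size and brightness limits against coded, hand-scored images, and then keep them identical for every coverslip. Count at least ten random fields per culture, selected without looking at the lectin, and divide by their area.

You would need Iba1 or CD11b if these images had to supply a total, because IB4 can leave ramified microglia hidden among astrocytes. But notice what was requested. These researchers want only the round cells, which are exactly the ones IB4 shows well. Their particle count is appropriate, and they should proceed.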